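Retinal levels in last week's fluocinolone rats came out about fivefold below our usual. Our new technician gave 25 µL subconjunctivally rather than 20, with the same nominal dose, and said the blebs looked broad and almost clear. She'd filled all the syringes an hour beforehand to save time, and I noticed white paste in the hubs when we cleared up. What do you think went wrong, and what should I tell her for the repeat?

The crystals almost certainly settled during that hour and stayed in the hubs, so the rats received mostly vehicle. The paste and clear blebs both fit. The extra 5 µL might broaden a bleb, but is very unlikely to explain a fivefold drop.

To confirm, expel three freshly filled syringes and three left for an hour into separate vials, dissolve the contents in acetonitrile and assay. If both sets deliver the full dose, watch her injections for reflux or misplacement and check the tissue assay controls.

I'd tell her that prefilling is an understandable shortcut that fails with suspensions, and add these steps to the protocol:

1. Vortex the stock until uniform before every draw.
2. Fill one syringe once the rat is ready and inject within a minute. Reload if delayed.
3. Return to 20 µL at the usual concentration, so results match your earlier studies.
4. Inject slowly and wait 20 to 30 seconds before withdrawing.
5. Look for a compact, milky bleb, and record any clear bleb, leakage or hub residue.

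Have her deliver a few practice doses into tubes first, aiming for within 10% of target. If paste still collects, switch to fixed-needle syringes. Treat last week's animals as underdosed rather than scaling their results up, since each will have lost a different amount.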